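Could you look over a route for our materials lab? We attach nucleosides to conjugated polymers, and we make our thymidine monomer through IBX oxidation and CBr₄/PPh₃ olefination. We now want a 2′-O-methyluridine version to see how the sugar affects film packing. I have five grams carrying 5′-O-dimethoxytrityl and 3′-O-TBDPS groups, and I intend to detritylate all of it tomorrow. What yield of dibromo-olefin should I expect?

You may get very little unless you add a step before tomorrow's detritylation. Unlike thymidine, your nucleoside tends to form a polar dead end when its base is unprotected, for reasons not firmly established.

First, install an N3 benzoyl with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, allowing 3–4 hours at room temperature. Second, work up and remove the trityl with trichloroacetic acid and triethylsilane. Third, take a small portion through your usual oxidation and olefination. Those last two reactions together should return around 50%.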